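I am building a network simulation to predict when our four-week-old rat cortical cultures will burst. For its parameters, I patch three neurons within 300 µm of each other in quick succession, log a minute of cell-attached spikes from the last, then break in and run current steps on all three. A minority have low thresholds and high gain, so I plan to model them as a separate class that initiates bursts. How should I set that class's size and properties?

First find out whether the class exists in rested cells. Each approach and seal can mechanically start a calcium wave that recruits only some neighbors. Those cells temporarily fire more, with thresholds around 2 mV lower, so your procedure could create the very minority you describe. A simulation would make that state permanent and might burst too readily. Neither normal input resistance nor bath solution in the pipette rules this out.

1. Record new triplets, using the least pressure that keeps the tips clean, and note the time of every attempt.
2. Leave all three cells for ten minutes after the last attempt, successful or not. Five is the minimum. This is the essential change.
3. Start the cell-attached log only after that interval, and run the steps afterward. Delaying the sealed cell's log is precautionary, since the excitability change is established in neighbors.
4. Fit thresholds and gains from these recordings. Keep a separate class only if it persists, and take its proportion from the new data.

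The timing rests on sparse evidence, so also follow a few cells from a rested baseline through 2, 5 and 10 minutes after a neighboring seal. Judge recovery in those that slowly depolarized, because pooling would dilute the effect.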